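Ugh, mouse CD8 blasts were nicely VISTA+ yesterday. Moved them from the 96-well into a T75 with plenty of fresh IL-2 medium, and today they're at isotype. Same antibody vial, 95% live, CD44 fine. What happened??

Most likely it's the dilution. Mouse CD8 blasts keep surface VISTA while crowded, but can lose it within a day below roughly 3 × 10⁶/mL. The mechanism is unknown, and your cutoff may differ.

1. Stain fresh splenocytes alongside your blasts today. Bright CD11b+ cells make a staining or instrument failure unlikely.
2. Replate overnight at 3 to 5 × 10⁶/mL and at the flask's density, each in fresh or 50% conditioned medium, with IL-2 matched. Recovery with crowding implicates density, while recovery with conditioned medium suggests soluble factors.
3. If neither restores it, start a fresh activation, keep it dense and stain daily.

For now, keep assay cells in the 96-well format, with at least 6 × 10⁵ in 200 µL per well. Dense blasts exhaust medium quickly, so feed by partial exchange at constant volume, and stain at a fixed interval after feeding.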